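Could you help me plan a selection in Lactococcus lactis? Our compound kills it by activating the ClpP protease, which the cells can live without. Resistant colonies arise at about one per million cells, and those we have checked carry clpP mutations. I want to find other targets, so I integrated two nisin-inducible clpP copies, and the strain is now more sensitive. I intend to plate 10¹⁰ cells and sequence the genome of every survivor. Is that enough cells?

It may be far too many. Budget for the original frequency, which gives 10¹⁰ × 10⁻⁶ = 10,000 colonies. ClpP is an oligomer, and an ordinary missense subunit that assembles badly can trap normal subunits in inactive complexes. One mutation may therefore suffice, however sensitive your strain has become.

1. Immunoblot ClpP in both strains, with and without nisin, each with and without compound. Estimate each locus's share during exposure, because a drug-induced native copy could swamp both additions.
2. Plate 10⁷ to 10⁸ cells per plate from independent cultures, alongside the parent.
3. Measure the isolates' minimal inhibitory concentrations over a wide range, using about 10⁴ cells per well. Provisionally attribute high resistance to the most expressed copy and intermediate resistance to weaker ones.
4. Sequence each copy and promoter separately in both classes. Save genome sequencing for isolates with all three intact, and expect few or none.

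The evidence for this behavior is narrow, so let your pilot decide. If the frequency has not fallen, rethink the strain before scaling up.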